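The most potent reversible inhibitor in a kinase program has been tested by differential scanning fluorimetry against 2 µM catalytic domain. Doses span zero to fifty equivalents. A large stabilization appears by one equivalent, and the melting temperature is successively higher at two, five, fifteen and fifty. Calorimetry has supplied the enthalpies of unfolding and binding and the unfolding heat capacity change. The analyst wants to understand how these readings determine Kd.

Ligand stabilizes a protein by drawing its native form N into a complex NL, away from the unfolded form U. Define Ku = [U]/[N] and Kd = [N][L]/[NL].

Melting is halfway complete when [U] = [N] + [NL]. Dividing by [N] yields:

Ku = 1 + [L]/Kd

Because Ku grows steeply with temperature, extra free ligand should always raise Tm, even after the sites fill. Including bound ligand converts this to a relation between total ligand Lt and total protein Pt:

Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

Some picomolar binders break this prediction and level off at 1:1, conceivably because they cannot equilibrate during the scan. Their excess doses bias Kd upward, so one anchors at the first saturated point instead. This kinase keeps gaining stability from two to fifty equivalents, just as derived, and there is no reason to exclude anything.

Accordingly, calculate Ku at each Tm from the unfolding parameters and ligand-free midpoint. Substitute Kd(Tm) = Kd(Tr) exp[(ΔHb/R)(1/Tm − 1/Tr)], with binding enthalpy ΔHb and temperatures in kelvin. Fit the complete series for Kd at the reporting temperature Tr.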